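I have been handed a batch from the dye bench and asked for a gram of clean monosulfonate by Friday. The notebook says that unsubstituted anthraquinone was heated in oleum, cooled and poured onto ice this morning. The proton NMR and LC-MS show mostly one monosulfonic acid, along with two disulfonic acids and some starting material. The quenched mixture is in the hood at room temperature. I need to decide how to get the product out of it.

Can I plan around this morning's spectrum? I could not if this were emodin. Sulfonation is reversible, and on that hydroxyl-rich ring system the extra groups leave readily once the oleum is gone. About three hours in acetonitrile/hexane at room temperature takes both its di- and trisulfonated products to one monosulfonic acid, so separating them early wastes material.

My substrate, though, is plain anthraquinone. It has no hydroxyl groups to activate it, and its carbonyls deactivate both outer rings. Sulfonic acids of that kind generally need hot aqueous acid to desulfonate. Stirring this batch at room temperature will not turn the disulfonic acids into product, so the measured composition is the one I have to separate.

I will do the usual workup today. I will dilute with water, filter off the insoluble anthraquinone, and salt out the sodium monosulfonate, leaving most of the more soluble disulfonates in the liquor. Then I will recrystallize from hot water and check the purity by NMR and LC-MS.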